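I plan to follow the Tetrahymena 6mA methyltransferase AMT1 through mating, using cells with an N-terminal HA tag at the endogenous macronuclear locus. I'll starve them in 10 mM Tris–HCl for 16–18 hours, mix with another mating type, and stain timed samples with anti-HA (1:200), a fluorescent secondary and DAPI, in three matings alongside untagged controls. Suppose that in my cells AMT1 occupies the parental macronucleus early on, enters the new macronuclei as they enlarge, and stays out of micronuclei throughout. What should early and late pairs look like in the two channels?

The HA signal should mark the parental macronucleus early and the developing macronuclei late, while DAPI shows every nucleus.

In early pairs, DAPI will reveal one large macronucleus per cell and a small micronucleus, which stretches into a crescent during meiotic prophase and then divides. HA will overlap the macronucleus, leaving the crescent and meiotic products dark. If only one partner is tagged, it may be brighter at first, although protein can pass between paired cells.

In late pairs, from roughly eight hours at 30°C, each cell should contain two enlarging new macronuclei with relatively pale, diffuse DAPI staining and clear HA signal. The small micronuclei will be DAPI-bright and HA-negative. The old macronucleus will become a compact, intensely DAPI-stained body, probably losing HA signal as it degenerates. Untagged pairs should show the same nuclear stages with only background in the HA channel.

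Could the tag mislead you by impairing methyltransferase activity? To alter these images, it would have to change where the protein goes or stall development. HA is only nine residues long, the catalytic domain lies toward the C terminus, and your stain detects the protein whether or not it is active. The distribution you describe also has the tagged protein reaching new macronuclei that develop and enlarge.

The expected pattern therefore holds: HA overlaps DAPI in parental macronuclei early and new macronuclei late, with micronuclei visible only in DAPI throughout.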